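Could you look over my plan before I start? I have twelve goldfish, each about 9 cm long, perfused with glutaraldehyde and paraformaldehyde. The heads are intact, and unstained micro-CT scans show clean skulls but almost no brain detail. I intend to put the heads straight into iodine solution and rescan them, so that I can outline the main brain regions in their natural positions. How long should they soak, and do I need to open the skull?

Leave the skull closed, but take out both lenses before the heads touch iodine. Lenses absorb so much of it that they harden the X-ray beam, typically producing streaks and a dark band between the eyes. Nearby brain can then read falsely low. Your clean unstained scans cannot predict this, and air and water calibration cannot correct it.

With your baseline scans saved, prepare each head as follows:

1. Keep it moist and make a small incision at the limbus, where cornea meets sclera.
2. Cut the suspensory ligament and accommodatory muscle.
3. Lift out the lens without tugging. Leave the eye cup seated to protect the optic nerve and brain, then repeat on the other side.
4. Stir the head at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), replaced daily. Stain enters through the skin, nostrils, mouth and cut neck.

Allow four days initially, and settle the timing on a pilot head:

1. Scan at every change with fixed settings, scanning air and water identically.
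2. Convert grey values g using HU = 1000 × (g − g_water)/(g_water − g_air).
3. Register each scan to its baseline and inspect the orbits for streaks.
4. Draw profiles across the olfactory bulbs, telencephalon, cerebellum and medulla, avoiding ventricles.
5. Follow edge steepness, mean brain-to-cavity contrast and the interquartile range within the brain.
6. Stop when your slowest region has sharp edges, strong contrast and a range past its peak. A central dip suggests understaining, though myelination also affects profiles.

The front of the brain may overstain before the back is ready. Expect very roughly 15% linear shrinkage in unbuffered stain, and report it regionally as 100 × (initial width − final width)/initial width.

Evidence for the lens artefact is preliminary and its size is unmeasured. Staining a spare head with intact eyes will show how it looks on your scanner.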